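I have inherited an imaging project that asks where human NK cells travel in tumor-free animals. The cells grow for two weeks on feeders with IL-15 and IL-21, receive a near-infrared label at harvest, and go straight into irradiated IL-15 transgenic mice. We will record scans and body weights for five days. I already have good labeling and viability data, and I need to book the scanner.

I should book it later. Cells this activated can make irradiated recipients lose weight within two days, sometimes badly, and the labeling washes will not calm them. I will first wash them into cytokine-free RPMI with 10% serum for two to four days, confirm lower CD69 with unchanged viability, and then label and inject. The mice supply IL-15 afterward. Because the evidence is slim and does not cover homing, I will pilot each donor, following scans, plasma human IFN-γ and daily weights under our humane endpoints.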